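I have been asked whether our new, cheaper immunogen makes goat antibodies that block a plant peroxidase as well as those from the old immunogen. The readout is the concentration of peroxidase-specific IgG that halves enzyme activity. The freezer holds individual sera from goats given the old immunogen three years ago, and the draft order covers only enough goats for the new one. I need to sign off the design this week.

Running the frozen sera alongside would control the assay, but immunogen and cohort would still change together. Identically immunized rabbit cohorts can differ two- to threefold in potency per microgram of specific IgG. That evidence is thin, and I cannot assume goats are exempt. I will therefore randomize one batch between both immunogens and negative controls, immunize them together, and compare only those groups. The frozen sera get two checks. Disagreement with their original values suggests drift or storage damage. If they agree but differ from the fresh old-immunogen group, I will suspect cohort or lot.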